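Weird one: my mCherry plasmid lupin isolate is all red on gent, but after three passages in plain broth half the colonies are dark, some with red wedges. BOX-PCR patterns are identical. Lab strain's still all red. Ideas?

Your isolate is most likely losing the plasmid without selection. Red wedges are the classic sign of loss during colony growth, and identical BOX patterns argue against contamination. Stability depends on the host, and wild isolates often carry native plasmids that interfere with a vector.

Patch about 20 dark colonies onto plain and gentamicin plates, with red colonies as controls.

1. If they are sensitive, the plasmid has gone, which an mCherry colony PCR will confirm. Move to a vector with a par or toxin-antitoxin stability locus, or try a different replicon. Some wild rhizobia lose even vectors with RK2 par genes, so check the replacement in this isolate by growing it for about 20 generations without antibiotic, plating on plain medium and patching at least 100 colonies onto selective plates.
2. If they are resistant but still dark, the reporter has probably mutated or been silenced. This is less likely, since everything stays red on gent. Sequence the cassette and try a weaker promoter.

For plant work or anything long without antibiotic, I'd put mCherry in the chromosome with mini-Tn7 and check the insertion downstream of glmS by PCR. A single copy is dimmer, so use a strong constitutive promoter. If Tn7 fails, use mini-Tn5 and compare several insertions with the parent for growth and colonisation.

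Repeat your passage test on the new strain before trusting it, and leave plates in the fridge for a day or two before scoring so the colour develops. Meanwhile, treat any red or gent-resistant counts from unselected experiments as underestimates.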